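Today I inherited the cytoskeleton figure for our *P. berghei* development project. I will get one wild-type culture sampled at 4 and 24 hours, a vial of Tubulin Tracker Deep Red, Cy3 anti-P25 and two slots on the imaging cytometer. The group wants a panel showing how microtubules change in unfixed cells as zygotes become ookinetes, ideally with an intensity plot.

A rushed plot would probably say that ookinetes lose their microtubules. My instinct was that about 60 of them would make ookinetes brighter, but that is backwards for intact cells: the dye labels 4-hour zygotes and barely labels 24-hour ookinetes.

So I need to let it in. After dispersing the late sample through a 26-gauge needle and setting some aside, I'll apply 250 µg/mL lysophosphatidylcholine for 2 minutes and wash. My buffer is PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Every tube then gets 1:2000 Tracker and anti-P25 for 45 minutes at room temperature.

Not every lab sees the same thing, so the untreated portion is my check. Does the peripheral signal appear only with treatment?

I'll pick cells by P25 and shape, expect just some ookinetes to light up, and state that proportion. Dark ones prove nothing without fixed-cell immunofluorescence. The panel will show focus versus array, since intensity mixes polymer content with dye entry.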